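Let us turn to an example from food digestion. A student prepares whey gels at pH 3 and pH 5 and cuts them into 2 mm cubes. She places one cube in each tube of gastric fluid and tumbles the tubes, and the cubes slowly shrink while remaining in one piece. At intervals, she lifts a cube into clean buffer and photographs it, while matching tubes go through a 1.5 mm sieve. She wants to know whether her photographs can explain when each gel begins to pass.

You would be right to hesitate if these tubes held mince. Sticky pH 3 fragments can gather into masses that survive tumbling and are retained, while similarly sized pH 5 fragments slip through. You would then photograph the digest before disturbing it, because dilution hides those masses.

But look at how she loaded the tubes. A lone cube has no neighbour to stick to, so the object in her photograph is the kind of object that reaches the mesh. She can carry on as planned, measuring cube width over time and expecting passage as it falls to roughly the aperture.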